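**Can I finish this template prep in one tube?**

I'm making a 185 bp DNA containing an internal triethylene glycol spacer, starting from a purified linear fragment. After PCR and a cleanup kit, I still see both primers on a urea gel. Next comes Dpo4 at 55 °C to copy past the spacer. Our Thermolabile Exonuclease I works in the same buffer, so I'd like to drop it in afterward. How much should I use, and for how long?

Use 0.5 µl per 100 µl for 4 minutes at 37 °C, but with visible primers you should **column-purify first**, right after the Dpo4 incubation.

The shared buffer keeps both enzymes working. Once the tube cools, your primers can anneal to each other over a few bases, and Dpo4 can turn those pairs into dimers. Exonuclease I needs single strands, so whatever gets extended stays, possibly through your last cleanup too. A column takes away Dpo4 and its dNTPs, whereas a short heat treatment leaves them functional.

Supplement the eluate with ThermoPol to 1X, since the nuclease needs magnesium, and digest as above. Leave the sample on ice while your block climbs to 80 °C, then heat for 1 minute. Finish with a twice-washed column, eluting in 10 mM Tris-HCl, pH 8.0.

Save the one-tube version for PCRs that leave no primer detectable with SYBR Gold. The evidence comes from one lab and isn't quantitative, so inspect pre- and post-digest samples by native and denaturing PAGE. A new intermediate band calls for gel purification, as extra nuclease is unlikely to help.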